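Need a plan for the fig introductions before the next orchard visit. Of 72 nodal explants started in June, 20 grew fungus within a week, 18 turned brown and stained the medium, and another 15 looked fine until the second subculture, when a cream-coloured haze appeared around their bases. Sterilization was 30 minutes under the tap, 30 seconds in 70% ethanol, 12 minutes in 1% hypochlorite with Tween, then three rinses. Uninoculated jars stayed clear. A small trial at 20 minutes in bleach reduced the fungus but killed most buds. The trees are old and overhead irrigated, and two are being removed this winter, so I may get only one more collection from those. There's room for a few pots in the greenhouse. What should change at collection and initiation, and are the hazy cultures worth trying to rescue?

My best move is to root cuttings in the greenhouse and initiate from their new growth, which should reduce contamination and also secure the two trees being removed.

1. At the orchard, I'll take 10 to 15 hardwood cuttings, about 20 cm long, from each of those two, above sprinkler height. Several can share a pot, with dormant spares bagged at 4°C.
2. For the fungus, I'll water only the compost, apply fungicide a week before sampling and take young tips. Bleach stays at 12 minutes.
3. The browning is probably phenolic oxidation, so I'll hold explants in 100 mg/L ascorbic plus 150 mg/L citric acid, trim bleached ends, give a week of darkness and transfer every two or three days while staining continues.
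4. The late haze suggests internal bacteria, which bleach cannot reach. I'll use one explant per tube and streak bases on nutrient agar at each transfer, starting with the 19 remaining cultures.

Hazy cultures are worth rescuing only if they come from those two trees and no clean line exists. I'll isolate them and regrow 1 to 2 mm tips. Failing that, I'll rule out yeast under the microscope and try cefotaxime at 250 mg/L for a month, requiring three clean passages without it. Vigorous shoots that stay hazy can still be rooted and potted to save the tree.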